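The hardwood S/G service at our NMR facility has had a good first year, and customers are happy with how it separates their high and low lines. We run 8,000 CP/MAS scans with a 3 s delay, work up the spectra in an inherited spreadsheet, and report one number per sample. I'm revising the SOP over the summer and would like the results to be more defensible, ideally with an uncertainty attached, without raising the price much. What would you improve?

I'd put the effort into measuring your whole-method reproducibility, which gives every customer an uncertainty without running everything twice. Choose low, medium and high S/G woods and run each six times, with fresh preparation and packing, across different days and operators. At nearly seven hours a run, that costs about five days of magnet time. Pool the relative standard deviations if they are similar, and quote roughly twice that as a 95% interval. Two single results then need to differ by about 2.8 standard deviations to be distinguishable.

Before that, audit the spreadsheet. If it subtracts a softwood template, it can rank lines well yet roughly halve S/G, probably because softwood's own 153 ppm shoulder removes real syringyl signal. In that case, try fitting peaks at 153 (S), 148.5 and 146.5 ppm (G), with only amplitudes varying between samples, and divide the S area by the summed G areas. The improvement may not hold everywhere, so test both workups in the bias check below before switching.

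Recalculate ten archived samples independently, checking integration limits, baselines and unexplained constants, and have two people process the same FIDs. If they disagree appreciably, script the processing and keep a visual phase check. Lock and version whichever you use, and compare old and new results so that returning customers keep continuity.

Next, address bias. Phenolic syringyl overlaps guaiacyl near 148 ppm, and cross-polarisation does not weight all carbons equally, so good ranking doesn't guarantee accurate absolute values. Send eight to ten samples spanning your range for HSQC or thioacidolysis, and give customers the comparison, noting that both tend to favour syringyl, especially thioacidolysis. If that is too expensive, ask whether they already have such data.

In the SOP, fix the extraction, moisture conditioning, sample mass, spinning rate and contact time. Set a minimum signal-to-noise, and chart a control wood every batch or week, investigating anything beyond three standard deviations. Put aside enough of that powder to last for years.

You may recover the cost by measuring proton T1 on typical samples. Sensitivity per hour peaks near 1.3 times T1, so a 1.5 s delay could halve the run, provided the ratios hold and the probe's duty cycle allows it.

A report might then read "S/G by CP/MAS: 1.8 ± 0.2 (95%, within-laboratory precision, excluding method bias)", with a reminder that comparing lines requires replicate trees.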